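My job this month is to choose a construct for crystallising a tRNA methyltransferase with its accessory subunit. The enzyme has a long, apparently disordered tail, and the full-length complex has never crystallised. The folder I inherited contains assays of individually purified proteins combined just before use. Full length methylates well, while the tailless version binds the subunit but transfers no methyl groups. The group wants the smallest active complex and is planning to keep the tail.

Keeping that tail could cost us months of screening, and the decision rests on an enzyme that was made without its subunit. If the subunit doubles as a chaperone, the short version might have been damaged before anyone assayed it. Full length could escape that fate by recruiting the subunit through its tail, so its success doesn't reassure me. Nor does binding prove an intact active site.

Before choosing, I need the tailless enzyme itself co-expressed with the subunit. I'll build dual-expression vectors for it, full length and a catalytically dead control, all tagged at the N terminus. After affinity capture and sizing, I'll quantify both chains and measure methylation at matched enzyme concentration, topping up the subunit to saturation. Fresh mixtures and subunit alone will run alongside, with each route normalised to its own full-length rate.

If co-expression rescues it, I'll measure Km and turnover, since recovery could be partial, and send that preparation to crystal trials. If a clean complex stays dead, I'll try smaller cuts. There is little precedent here, so I won't promise a rescue.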